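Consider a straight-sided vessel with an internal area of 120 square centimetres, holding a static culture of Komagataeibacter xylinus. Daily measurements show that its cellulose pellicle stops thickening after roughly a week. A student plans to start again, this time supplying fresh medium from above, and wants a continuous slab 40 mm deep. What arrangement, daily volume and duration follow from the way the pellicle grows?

Cellulose forms where medium meets air, so continued growth requires nutrients at the top. A feed d millimetres deep over A square centimetres occupies V = 0.1 × A × d millilitres. Taking the approximate working depth of 1 mm gives 12 mL daily.

However, a floating pellicle gains weight, and even this feed can submerge it. Growth restarts at the new surface every few days, so the measured height becomes a sum of unbonded sheets.

Continuity therefore calls for holding the first pellicle still. Since it forms at the original liquid surface, mount rigid, level stainless steel mesh exactly there, and begin feeding after it appears.

Holding requires ingrowth, whereas harvesting requires release. Apertures around 0.2 mm fail the first requirement, and 2 mm apertures cling enough to cost more cellulose. About 1 mm satisfies both, although this is a qualitative choice that you can check by peeling from adjacent sizes.

Anchored growth adds just under 1 mm daily, so 40 mm implies roughly seven weeks. Confirm continuity by cutting vertically and checking that no layers slide.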